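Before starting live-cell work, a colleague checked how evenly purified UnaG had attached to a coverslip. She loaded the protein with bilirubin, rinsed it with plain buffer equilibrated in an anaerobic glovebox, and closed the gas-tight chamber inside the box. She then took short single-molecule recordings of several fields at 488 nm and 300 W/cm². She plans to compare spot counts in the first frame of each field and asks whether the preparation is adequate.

Her preparation is adequate. Under intense blue light, UnaG in air-equilibrated buffer switches off so quickly that many molecules are missed, and live cells suffer damage. Those conditions call for glucose oxidase and catalase with bilirubin, which slow off-switching about fivefold while preserving blinking. Here, however, the buffer was already free of oxygen and the chamber was sealed in the glovebox, so the enzymes would have essentially nothing to remove. She can keep the plain buffer, apply the same detection threshold to every field and compare the counts as planned.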